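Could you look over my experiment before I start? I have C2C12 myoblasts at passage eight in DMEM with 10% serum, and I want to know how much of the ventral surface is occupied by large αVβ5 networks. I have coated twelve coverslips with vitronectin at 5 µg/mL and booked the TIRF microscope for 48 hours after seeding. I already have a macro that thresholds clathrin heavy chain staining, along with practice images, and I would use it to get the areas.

A quick run would badly underestimate network area, for two reasons. Vitronectin takes around ten days to produce large networks, and clathrin marks only a small part of each one.

Switch to fibrillar collagen I, which needs one to three days. On ice, combine eight volumes of rat-tail stock (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving 26 mM bicarbonate, 20 mM HEPES and a pH near 7.4. Spin at 9,000 g for 3 minutes at 4 °C. Spread it very thinly on chilled coverslips so that TIRF can reach the cells. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂, then seed while wet.

Fix at 48–72 hours. Rewrite your macro to select interconnected regions positive for αV and stonin1 and negative for paxillin. Divide their area by the cell footprint, and report clathrin separately.

Collagen's lead has not been quantified side by side, so use your existing coverslips to compare the fraction of cells with networks at 24, 48 and 72 hours.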